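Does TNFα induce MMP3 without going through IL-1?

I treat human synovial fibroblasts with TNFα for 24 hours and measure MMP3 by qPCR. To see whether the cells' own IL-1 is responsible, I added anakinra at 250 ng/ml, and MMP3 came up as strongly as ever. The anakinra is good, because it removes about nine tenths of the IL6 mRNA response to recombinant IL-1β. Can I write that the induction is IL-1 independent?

Best answer: Not yet. Genes served by the same receptor can saturate at very different ligand doses. The signal that slips past your anakinra may barely support IL6 while still driving MMP3 fully, so even an essential mediator could appear to contribute nothing.

Start by measuring MMP3 in the cDNA from your IL-1β controls. If anakinra left it high there, your TNFα result cannot answer the question.

Next, dilute IL-1β until MMP3 is back at baseline at 24 hours, going below 1 pg/ml if necessary, and measure IL6 alongside. Take a dose that fully induces MMP3 and covers what your cells could plausibly supply. Raise anakinra against it until MMP3 itself is near baseline without toxicity. Then repeat vehicle, TNFα and IL-1β, each with and without that concentration, and cross-check with IL-1 knockdown.

If anakinra now stops IL-1β from inducing MMP3 but spares the TNFα response, you have support for independence from the IL-1 receptor in these conditions. Until then, write that induction was unchanged, but adequate blockade was not shown and IL-1 may still contribute.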